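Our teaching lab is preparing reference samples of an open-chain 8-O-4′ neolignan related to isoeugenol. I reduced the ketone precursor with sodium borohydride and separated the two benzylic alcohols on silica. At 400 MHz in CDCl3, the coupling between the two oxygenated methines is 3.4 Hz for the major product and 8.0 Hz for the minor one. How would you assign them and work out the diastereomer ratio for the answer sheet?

Label the major alcohol erythro and the minor alcohol threo. The standard ranges are 3–4 Hz and 7–9 Hz respectively, and each of your products falls cleanly into one of them.

I would hesitate if these were acyclic stilbene dimers dissolved in DMSO-d6, because their couplings converge near 6 Hz and the assignment then depends on small carbon shift differences. Your spectra are of conventional neolignan alcohols in chloroform. Under those conditions, internal hydrogen bonding helps favour conformations with distinct couplings, and the familiar reading applies.

For the ratio, go back to a spectrum of the crude mixture, since chromatography can change the proportions. Record it in CDCl3 with a relaxation delay long enough for reliable integration. Use the purified samples to identify each isomer's benzylic methine signal, make sure that nothing overlaps them, and integrate the two. Divide the erythro integral by the threo integral.

On the answer sheet, give both couplings, the solvent and that ratio. Remind the students that these labels describe relative configuration.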